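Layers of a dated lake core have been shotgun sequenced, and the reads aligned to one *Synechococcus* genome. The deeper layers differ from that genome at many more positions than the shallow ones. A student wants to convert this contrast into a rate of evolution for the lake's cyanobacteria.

Suppose a fraction f of aligned reads comes from a relative with divergence D from the reference, and the remainder from the target with divergence d. Ignoring errors, observed divergence is (1 − f)d + fD. Changing f therefore imitates evolution. Gene content behaves likewise: in calculus, *Candidatus* Tannerella abscondita, lacking prtH and forsylisin, imitates *T. forsythia* before a supposed virulence gain.

To isolate d, assemble each layer, cluster its genomes with genus-wide relatives at 95% average nucleotide identity, and confirm clades. Then map competitively and compare dates within species.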